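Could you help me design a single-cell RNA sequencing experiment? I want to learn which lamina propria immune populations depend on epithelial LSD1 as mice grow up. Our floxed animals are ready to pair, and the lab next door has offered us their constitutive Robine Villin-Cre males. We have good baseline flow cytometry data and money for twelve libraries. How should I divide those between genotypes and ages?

Most people would borrow the males, confirm a deletion band and start sequencing. That could spend all twelve libraries on a false negative. The Robine driver can leave a third or so of the lining expressing LSD1, and signals from that tissue may keep immune cells looking normal.

First, import JAX 021504. Mate it to your floxed mice, then mate Cre-positive fl/+ offspring to fl/fl.

Next, stain LSD1 in Swiss rolls covering all three small bowel regions and the colon from several knockouts. With stromal staining confirming that the antibody worked, calculate the fraction of positive crypts per region and mouse. Expand only when almost none remain, and replace the driver if patches keep appearing. Reports from different groups disagree and the masking explanation is unproven, so do this even with the recommended stock.

Then sequence six knockouts and six Cre-negative fl/fl littermates at one age, saving tissue from each to recheck deletion. Track weight from two weeks, along with stool, since fully deleted mice usually grow poorly and develop diarrhea.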